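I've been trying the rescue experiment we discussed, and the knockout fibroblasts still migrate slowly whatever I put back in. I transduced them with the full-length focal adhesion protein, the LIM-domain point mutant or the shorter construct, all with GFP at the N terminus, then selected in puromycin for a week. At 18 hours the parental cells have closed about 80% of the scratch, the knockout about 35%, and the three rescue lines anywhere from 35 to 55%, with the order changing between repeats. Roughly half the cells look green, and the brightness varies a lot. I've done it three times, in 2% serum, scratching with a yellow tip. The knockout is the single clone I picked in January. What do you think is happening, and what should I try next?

My best bet is that uneven expression is diluting a real rescue. Half your cells may express little or nothing, while the brightest may be slowed by excess adhesion protein. With the order changing between repeats, you can't rank the constructs yet.

The causes I'd consider, in order, are these:

- The populations are too mixed. Sort all three for the same low to moderate GFP window, and blot against the parental cells to confirm full-size fusions at near endogenous levels. Check that your puromycin kills untransduced knockout cells, and use early passages after sorting.
- The clone is slow for an unrelated reason. Clonal variation or an off-target edit would defeat any rescue. Test two more knockout clones or a fresh pool made with a different guide.
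- The GFP interferes. Look for full-length protein at adhesions by costaining for vinculin or paxillin. If it is mislocalised, or fails despite correct levels, try a C-terminal tag or untagged protein with IRES-GFP.

If the cells still express Cas9 and the guide, check now that your cDNAs carry silent changes at the target site. Otherwise they can be cut too, which could explain the patchy GFP.

The quickest test uses the cells you have. Plate the full-length line sparsely on fibronectin (about 10 µg/ml), image every 10 minutes for 8 to 12 hours, and plot speed against GFP intensity for 50 or more cells, with parental and knockout cells alongside. If moderately green cells outrun their dark neighbours, sorting should solve it. If no expression level helps, pursue the clone and the tag. I'd start the fresh knockout pool meanwhile, as you'll want that confirmation anyway.

For the next scratch, include a GFP-only knockout control, match confluence and measure the same fields at zero and 18 hours. Culture inserts give more consistent gaps than a yellow tip. Compare growth rates too, since 2% serum doesn't necessarily stop division. Get full-length rescue working before repeating the mutants.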